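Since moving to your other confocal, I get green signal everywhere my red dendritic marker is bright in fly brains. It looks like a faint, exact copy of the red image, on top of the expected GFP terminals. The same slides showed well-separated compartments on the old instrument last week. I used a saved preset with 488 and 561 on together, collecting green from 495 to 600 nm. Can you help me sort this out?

This is almost certainly red emission bleeding into your green channel. Your 495 to 600 nm window includes part of the red fluorophore's emission, so with both lasers on, the green detector records a faint copy of the red image. Your slides should be fine.

Narrow the green window to about 500 to 540 nm and set up two sequential tracks. Use only 488 for green and only 561 for red, collecting red at about 580 to 650 nm, or stopping near 630 nm if you also have a far-red stain. Switching between lines usually works well for fixed brains, while switching between frames is better if filters have to move. Check that each laser really is off in the other track, then set power and gain so the brightest structures stay just below saturation.

To confirm the cause, take a bright dendritic region with the original preset and turn off 488, leaving everything else unchanged. If the copy stays in the green channel while the real GFP terminals disappear, it is bleed-through. With only 488 on, the copy should largely vanish. A trace may remain because 488 weakly excites many red fluorophores, which is why you need the narrower window as well.

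If it persists with the new settings, image a brain carrying only the red label and ask whoever looks after the microscope to check the filters and detector assignments. If the emission filter is fixed, choose a standard GFP bandpass, such as 525/50. The metadata in last week's files will give you detection settings that already worked on these slides. Spectral unmixing with single-label controls is a fallback, but you are unlikely to need it.

Reimage anything you plan to use for polarity or colocalization, since the copy could pass for GFP in dendrites. Save the corrected preset under a new name, and avoid reloading settings from the affected files, which would bring the problem back.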